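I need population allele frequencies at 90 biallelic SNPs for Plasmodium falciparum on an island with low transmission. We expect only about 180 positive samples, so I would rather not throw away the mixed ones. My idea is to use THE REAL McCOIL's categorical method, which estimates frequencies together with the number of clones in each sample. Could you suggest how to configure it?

Keep the mixed samples, and set maxCOI to a value realistic for the island. The frequencies are fitted jointly with clone numbers, so those numbers deserve checking even if you don't need them.

A roomy cap is less harmless than it looks. In simulations of low-transmission falciparum, a cap of 20 with the default starting value of 15 leaves most samples accurate but places some single-clone ones in the teens, with no heterozygous calls to support that. Capping at the true maximum improves the clone estimates.

You won't know that maximum, so first try the highest count in earlier, independent island reports. Whether a cap obtained this way helps isn't established, and going too low truncates real mixtures. Put the starting value within the cap.

Before exporting frequencies, compare each sample's estimate in that run with its heterozygous count. Samples with none should be near 1. Publish the frequencies with your cap and starting value, and identify any such samples estimated well above 1 as likely artifacts, even those clipped by the cap.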